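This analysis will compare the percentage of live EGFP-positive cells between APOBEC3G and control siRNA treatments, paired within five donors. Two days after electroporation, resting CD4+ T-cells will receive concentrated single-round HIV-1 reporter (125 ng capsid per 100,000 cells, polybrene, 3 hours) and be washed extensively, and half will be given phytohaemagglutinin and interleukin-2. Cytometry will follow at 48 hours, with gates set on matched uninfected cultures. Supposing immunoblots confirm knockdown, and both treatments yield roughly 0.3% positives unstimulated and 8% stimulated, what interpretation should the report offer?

The straightforward reading is that reducing APOBEC3G does not make resting CD4+ T-cells permissive to HIV-1. They remain at about 0.3% positive with either siRNA, whereas stimulation raises both groups roughly 27-fold.

This would be undermined if the green events were largely autofluorescence or EGFP carried in with the concentrated stock. Gates set on matched uninfected cultures account for autofluorescence, including that of activated cells. Carryover is limited by extensive washing and 48 hours of culture, and the design also bounds it. Every culture receives the same inoculum before stimulation, so passively acquired protein cannot reasonably account for 8% in one half and 0.3% in the other. Some of the 0.3% could be background, but that would be shared by both siRNA groups and would mean that resting cells are even less permissive. It could not conceal a rise to several percent after knockdown.

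The straightforward reading therefore holds. The report should give the paired differences for the five donors with confidence intervals, and state that the knockdown achieved did not relieve the block in resting cells or appreciably alter infection after stimulation. The stimulated cultures show that the virus was infectious and that the electroporated cells could support reporter expression. Under these conditions, permissiveness depends on activation, and the results give no support to APOBEC3G being the main barrier in resting cells.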